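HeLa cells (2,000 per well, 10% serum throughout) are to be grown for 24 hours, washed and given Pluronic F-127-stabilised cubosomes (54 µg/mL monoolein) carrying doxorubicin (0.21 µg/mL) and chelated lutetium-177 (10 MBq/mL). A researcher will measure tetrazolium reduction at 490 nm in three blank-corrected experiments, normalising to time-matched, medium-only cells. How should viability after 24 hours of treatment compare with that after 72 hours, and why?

I'll start with the doses. Doxorubicin at 0.21 µg/mL is about 0.4 µM, which usually affects HeLa modestly after one day and much more after three. Lutetium-177 has a half-life of about 6.6 days, so irradiation continues throughout. Allowing for beta energy escaping at the well bottom, I roughly estimate 10 Gy by 24 hours and 25 Gy by 72. Both agents damage DNA, and damaged cells keep reducing tetrazolium for some time before they die.

Could the carrier account for the loss instead? Monoolein can disrupt membranes, and 54 µg/mL is not far below concentrations where toxicity emerges. However, F-127-stabilised particles in 10% serum are generally tolerated at this level, with serum proteins buffering the lipid. To erase the time difference, the carrier would have to kill most cells on the first day, which seems unlikely. I would need empty cubosomes to apportion the effect, but not to predict its direction.

I also wonder whether the controls will plateau. Starting from 2,000 cells, four days of growth gives roughly 15,000 to 30,000, around or below confluence in a 96-well plate. Any flattening would only narrow the gap somewhat.

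I therefore expect normalised viability to be substantially lower at 72 hours, probably well below half of control, compared with a modest reduction at 24 hours. Radiation dose and drug exposure accumulate, damage has time to cause arrest and death, and the untreated cells keep multiplying. The decline will reflect both lost proliferation and killing.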